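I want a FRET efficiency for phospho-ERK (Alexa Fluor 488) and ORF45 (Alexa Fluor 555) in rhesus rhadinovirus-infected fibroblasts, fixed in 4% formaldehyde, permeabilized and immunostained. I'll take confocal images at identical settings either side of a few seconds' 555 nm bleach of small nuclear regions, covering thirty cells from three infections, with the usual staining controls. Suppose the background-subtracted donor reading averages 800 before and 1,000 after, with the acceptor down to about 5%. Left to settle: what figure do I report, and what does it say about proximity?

Destroying the acceptor releases the donor from quenching, so efficiency is the donor's gain divided by its final intensity: (1,000 − 800)/1,000 = 0.20. Allowing for the 5% of acceptor that survives raises this only to about 0.21.

Could the bleach have altered the donor too? Alexa Fluor 488 absorbs very little at 555 nm and is fairly photostable, so a few seconds should leave it essentially untouched. Any slight loss would lower the second reading and make my estimate conservative. Even a 2% loss would mean a true efficiency of only about 22%. There is no reason to expect this light to brighten the donor directly by a quarter, so I can attribute the rise to lost energy transfer.

The Förster radius for this pair is roughly 7 nm, and transfer becomes very weak beyond about 10 nm. The dyes sit on antibodies, and each region averages paired and unpaired donors, so the efficiency indicates molecular proximity without giving an exact protein separation or proving direct contact.

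I will calculate efficiency for each cell, average within each infection, and give the mean and spread across the three infections. The figure to report is an apparent FRET efficiency of about 20%. It means that a share of nuclear phospho-ERK lies close enough to ORF45 to bring their labels within roughly 10 nm, consistent with the two proteins occupying the same complex.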